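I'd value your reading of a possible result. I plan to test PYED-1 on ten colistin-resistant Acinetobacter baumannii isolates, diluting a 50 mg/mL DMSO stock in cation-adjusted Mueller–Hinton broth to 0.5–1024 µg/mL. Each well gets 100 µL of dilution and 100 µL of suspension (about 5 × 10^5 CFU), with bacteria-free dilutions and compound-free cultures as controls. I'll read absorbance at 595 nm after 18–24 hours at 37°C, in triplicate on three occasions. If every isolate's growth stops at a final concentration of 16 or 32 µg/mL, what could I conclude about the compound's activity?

You could conclude that PYED-1 inhibits the growth of all ten colistin-resistant isolates in vitro, with a minimum inhibitory concentration of 16 to 32 µg/mL.

My first thought is whether the DMSO could be responsible, since it comes along with the compound and your compound-free cultures aren't described as containing any. Let me work out how much is there. The stock is 50,000 µg/mL, so reaching 32 µg/mL is about a 1,560-fold dilution, leaving 0.064% DMSO. At 16 µg/mL it is 0.032%. Stopping bacterial growth generally takes several percent or more, roughly a hundred times those levels. Even your 1,024 µg/mL dilution contains only about 2%, which halves when you add the suspension, and that well is far above the ones that set the endpoint. So the solvent can't explain this result, and the inhibition belongs to PYED-1.

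The rest of the design supports that reading. The compound-free cultures establish that each isolate grows in the broth, and the bacteria-free dilutions let you subtract any absorbance from the compound itself. Your endpoints lie comfortably inside the dilution range, with growth below them and clear wells above, and triplicates on three occasions will show that they repeat.

I'd treat 16 and 32 µg/mL as essentially the same susceptibility, because one twofold step is within the normal variation of broth microdilution. That makes the activity quite uniform across your panel, and whatever makes these isolates resistant to colistin doesn't let them grow at those concentrations of PYED-1.

Since absorbance measures growth, the result is an MIC, and a claim about killing would need viable counts. I'd report it as consistent growth inhibition of colistin-resistant A. baumannii at 16 to 32 µg/mL, listing the value for each isolate.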